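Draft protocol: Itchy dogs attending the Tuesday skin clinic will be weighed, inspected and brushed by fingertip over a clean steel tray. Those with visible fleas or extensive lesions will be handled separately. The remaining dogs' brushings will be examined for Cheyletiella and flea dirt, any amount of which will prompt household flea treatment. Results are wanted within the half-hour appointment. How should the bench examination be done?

Comments: Two targets share one specimen, and one matters even at its scarcest. A preparation convenient for both may leave the scarce target inconspicuous, probably because a tiny fragment gets lost among its neighbours unless something makes it spread. The mites invite a paraffin mount, but stray flea droppings could pass unnoticed in it, leaving affected households untreated.

Wet paper, on which the blood dissolves into a stain, picks up light contamination in dogs more often than a slide. Each catches some that the other misses, so specify both:

1. Remove hair, exclude bloody crusts and halve the debris before adding liquid.
2. Scatter half on white blotting paper, add three drops of water and dry for ten minutes.
3. Meanwhile, scan the rest in paraffin at ×40 for mites and dark red commas or round particles. Collect more if mites are suspected but unseen.
4. Tap the debris off the paper and look for reddish halos.
5. Report flea dirt if either test is positive, checking for bleeding skin when only the paper is.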